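Whenever cells have to do some work to give us our signal, a treatment can change that work and fool us.

Take miniature guts grown in culture. A dye is used to test an export pump, and brighter should mean less pumping. Yet organoids from animals with gut microbes can be brighter although their tissue makes more pump, possibly because they also make more of the enzymes that light the dye.

Or take drug screens against dormant malaria parasites in liver cells. A damaged parasite is counted until it has been cleared. At doses that harm the host, counts often climb again, possibly because clearance needs a healthy cell, and a useful drug looks inactive. In both assays, a step we took for granted seems to have moved.

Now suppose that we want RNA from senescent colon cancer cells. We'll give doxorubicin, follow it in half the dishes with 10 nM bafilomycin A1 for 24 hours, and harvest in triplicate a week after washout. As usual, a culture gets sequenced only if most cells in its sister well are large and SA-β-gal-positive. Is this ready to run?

Ask what work the cells must do to pass, and whether we've interfered with it. They must supply an active lysosomal enzyme, much as the organoids must activate their dye, and bafilomycin inhibits lysosomes. You might expect washing to fix that, and no analogy could tell you otherwise. In fact, staining is nearly abolished a week later, probably through lasting disruption of the enzyme, while the cells otherwise still look senescent. We'd reject the whole bafilomycin arm.

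So change the entry rule, leaving SA-β-gal out. Measure DNA content with propidium iodide, on at least 10,000 events, keeping the giant cells and counting those above 4C. Then confirm arrest in sister wells, scoring cells that are enlarged, p21-positive and unlabelled after 24 hours of EdU.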